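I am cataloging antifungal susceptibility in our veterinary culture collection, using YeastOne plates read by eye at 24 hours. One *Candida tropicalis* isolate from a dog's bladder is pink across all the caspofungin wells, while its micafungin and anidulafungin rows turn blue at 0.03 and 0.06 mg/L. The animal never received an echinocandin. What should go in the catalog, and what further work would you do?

Leave the caspofungin entry provisional. Pink shows that cells are metabolizing, which they can do while their growth is suppressed. In *C. auris*, this can make a wild type look resistant across the entire caspofungin row. The remedy used there is untested in your species, so treat it as something to verify.

1. On a fresh 24-hour plate, have two people independently view the caspofungin well bottoms with a magnifying mirror.
2. Ask each for the lowest concentration giving about 50% less growth than the control, regardless of color. If there is none, the result is off-scale. Keep the color result alongside it.
3. Continue scoring micafungin and anidulafungin by color. In *C. auris*, either above 0.25 mg/L suggests an *FKS1* mutation, but you should apply *C. tropicalis* criteria. Your low values argue against resistance.
4. Run reference broth microdilution from the same suspension, and sequence *FKS1*.

If growth drops, the reference MICs are low and the sequence is wild type, catalog the reference values with a note about the misleading color.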